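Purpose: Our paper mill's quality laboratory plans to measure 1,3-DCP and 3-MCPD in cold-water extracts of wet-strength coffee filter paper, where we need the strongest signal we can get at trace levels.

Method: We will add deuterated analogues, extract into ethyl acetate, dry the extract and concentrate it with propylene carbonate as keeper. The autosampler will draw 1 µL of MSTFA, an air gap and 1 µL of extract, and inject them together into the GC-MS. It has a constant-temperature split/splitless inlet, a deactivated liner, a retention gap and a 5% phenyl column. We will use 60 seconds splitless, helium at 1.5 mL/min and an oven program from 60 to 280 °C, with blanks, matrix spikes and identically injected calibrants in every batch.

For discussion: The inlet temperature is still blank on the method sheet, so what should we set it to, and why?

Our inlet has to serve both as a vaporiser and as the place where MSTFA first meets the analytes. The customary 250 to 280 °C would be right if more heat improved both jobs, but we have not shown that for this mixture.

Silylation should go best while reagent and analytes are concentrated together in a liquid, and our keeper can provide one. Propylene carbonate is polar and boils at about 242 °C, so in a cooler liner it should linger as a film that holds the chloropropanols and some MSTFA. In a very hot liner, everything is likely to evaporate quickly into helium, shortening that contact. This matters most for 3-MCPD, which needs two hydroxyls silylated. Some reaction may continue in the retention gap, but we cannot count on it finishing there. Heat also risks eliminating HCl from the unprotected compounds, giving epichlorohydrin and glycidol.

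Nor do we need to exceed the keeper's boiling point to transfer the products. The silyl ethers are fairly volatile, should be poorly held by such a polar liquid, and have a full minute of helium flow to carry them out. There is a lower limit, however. A nearly cold liner would slow the reaction and leave product behind when the split opens. To find the useful range above that, we need to ask which reactant leaves the liquid first. It is the MSTFA, which boils at about 130 °C. A film of keeper does little good once the reagent has evaporated from it, so even 200 °C risks ending the reaction almost as soon as it starts. A setting somewhat below 130 °C should prolong contact and also limit the loss of HCl.

We should start at 100 °C. Other laboratories have had mixed results with this approach, so the value stays provisional until we have run replicate injections of a spiked extract at 70, 100, 130, 160 and 250 °C. We will compare absolute derivative areas and their scatter, since the deuterated standards would cancel the very effect we are looking for, and keep the setting that best serves the weaker analyte. Blanks placed after high calibrants will show whether lingering keeper causes carryover.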